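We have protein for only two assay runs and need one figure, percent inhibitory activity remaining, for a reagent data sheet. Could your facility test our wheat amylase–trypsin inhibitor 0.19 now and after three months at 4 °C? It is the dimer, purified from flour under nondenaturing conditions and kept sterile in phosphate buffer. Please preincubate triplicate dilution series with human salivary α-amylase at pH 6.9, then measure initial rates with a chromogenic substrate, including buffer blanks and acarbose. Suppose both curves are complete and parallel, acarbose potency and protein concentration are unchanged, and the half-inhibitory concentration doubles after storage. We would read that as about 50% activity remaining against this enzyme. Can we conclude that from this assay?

For a doubled half-inhibitory concentration to mean 50% activity remaining, the stored sample must behave like a twofold dilution of the original, and the two runs must measure potency on the same scale.

Complete, parallel curves establish the first condition, because one factor describes the shift at every level of inhibition. Unchanged protein concentration excludes simple loss of material, and sterility excludes microbial interference. Half the molecules might be inactive, or all might bind more weakly, perhaps through altered dimerization. The assay cannot distinguish these, but either way twice as much protein is needed for the same effect, which is all the data sheet claims.

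The second condition needs more scrutiny. Buffer blanks account for background colour, initial rates avoid substrate depletion, and the same preincubation allows equal time for binding. Unchanged acarbose potency argues against drift in substrate competition or assay conditions.

Acarbose does not, however, establish that the amount of enzyme was the same. A protein inhibitor may bind tightly enough to titrate amylase, making its midpoint depend on enzyme concentration while that of a weaker inhibitor barely moves. In the simplest case, the midpoint in binding sites equals the apparent inhibition constant plus half the enzyme concentration. Producing the whole shift this way would therefore take at least twice as much active amylase in the second run. That would be obvious in the uninhibited rates already collected to normalize each curve. With enzyme activity matched, tight binding does no harm, since halving the active fraction still doubles the midpoint.

The reading is therefore sound, and the two runs can proceed as planned, using the same uninhibited amylase activity in each. The stated result would support “approximately 50% inhibitory activity remaining against human salivary α-amylase after three months at 4 °C.”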